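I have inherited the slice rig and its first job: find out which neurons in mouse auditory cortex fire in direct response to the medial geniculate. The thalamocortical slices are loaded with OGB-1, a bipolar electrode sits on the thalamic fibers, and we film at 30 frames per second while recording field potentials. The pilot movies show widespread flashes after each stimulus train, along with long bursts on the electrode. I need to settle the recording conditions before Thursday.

Those bursts are UP states, and imaging cannot separate their spikes from direct ones. Turning the current down is tempting, but UP states often start at lower currents than short-latency spiking, so I would lose my targets too. Evidence for that ordering is thin, so I will run an intensity series.

I need a current that reliably evokes UP states in normal ACSF but not in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Once I have confirmed that the early field potential survives the switch unchanged, I will map in high divalents.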